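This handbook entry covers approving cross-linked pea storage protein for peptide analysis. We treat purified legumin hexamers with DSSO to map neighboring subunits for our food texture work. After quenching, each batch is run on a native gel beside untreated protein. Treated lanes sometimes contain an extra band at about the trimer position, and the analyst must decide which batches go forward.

1. Keep the batch for now, because modified hexamers may separate during electrophoresis despite being intact in solution.
2. Run treated and untreated protein at similar concentrations on one size-exclusion column in physiological buffer. It must resolve trimers, hexamers and dodecamers to reveal real changes.
3. Digest the well-resolved peak matching the control, since it is still assembled. Discard the batch only if too little is recoverable.
4. Accept sparse linking between trimers, because extra DSSO cannot bridge a contact without suitable lysines.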